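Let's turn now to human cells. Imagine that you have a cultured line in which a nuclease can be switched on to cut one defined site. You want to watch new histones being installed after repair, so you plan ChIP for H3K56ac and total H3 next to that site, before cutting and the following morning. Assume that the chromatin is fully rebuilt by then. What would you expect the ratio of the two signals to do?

It is tempting to say that it must rise, but rebuilding does not guarantee that. In budding yeast, at one HO break repaired by single-strand annealing, histones return with no rise in H3K56ac per H3, because sirtuins deacetylate the mark. Nicotinamide uncovers a local rise, and even that fades after repair.

We can't assume that human cells behave alike, so this is a risk you have to test. Split your cells, and treat half with nicotinamide. Yeast takes 25 mM, but establish an active, tolerated dose for your line. Then replace that next-morning harvest with closely spaced samples from induction through repair.

At the break and at an uncut locus, calculate (H3K56ac IP/input)/(H3 IP/input), relative to each culture's precut value. A rise only at the treated break, with similar repair and H3 recovery, fits masking. A rise without the drug means that you can do without it. No rise anywhere is inconclusive until you verify cutting, drug activity and antibody specificity.

So run the paired cultures first, and let total H3 tell you whether chromatin came back.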